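Accelerated ageing is meant to show how well a folded protein keeps, by holding it warm but below its melting point. Yet a detergent included for solubility can lower that point, probably by binding greasy surfaces exposed on unfolding. A temperature chosen from detergent-free data may then partly melt the sample at once.

A universal buffer is meant only to set pH while an enzyme's activity is mapped. With some fatty acid dioxygenases it also inhibits, for unknown reasons, making a broad optimum look narrow. Both methods go wrong by counting an abundant ingredient as a bystander.

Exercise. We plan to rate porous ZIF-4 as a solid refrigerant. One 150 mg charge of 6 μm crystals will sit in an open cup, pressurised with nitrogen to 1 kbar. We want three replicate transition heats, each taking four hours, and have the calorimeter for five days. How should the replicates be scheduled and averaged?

Solution. Nitrogen is our supposed bystander, and it reaches the inside of every accessible pore. Published collapse thresholds, like the borrowed melting point, hold only for the medium in which they were measured. Three runs on the first day would follow a changing sample, and their mean would overstate its long-term cooling capacity.

What the protein cases cannot tell us is that this change persists once the medium is removed. Hours in compressed nitrogen move ZIF-4's ambient transition up by tens of kelvin, probably because gas stays behind, and deactivate much of the powder, partly by forming a dense polymorph.

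Schedule the work as for a new material. Record fresh calorimetry and diffraction, then expose spare portions for increasing times until their ambient results level off, allowing about a day. Condition the main charge for that long before starting replicates. Afterwards, remeasure its ambient transition and phase fractions. Average only runs showing no drift, and report heat per total mass alongside heat per active mass.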